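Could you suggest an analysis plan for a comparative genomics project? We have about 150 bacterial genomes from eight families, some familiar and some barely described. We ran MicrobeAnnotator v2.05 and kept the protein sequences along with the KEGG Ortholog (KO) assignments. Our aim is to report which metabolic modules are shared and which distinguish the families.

Clean the assignments before comparing families. Your annotator treats every match to a KOfam profile lacking a bit score threshold as valid, however weak. A module requiring just one such KO can look universal through chance matches.

1. Most importantly, find all KOs without numeric thresholds in your KOfam release's metadata and strike them from every genome.
2. To reinstate one, score the sequences that built its profile and require your hits to reach their minimum. Expect very few to return. If rescoring is impossible, label dependent modules unassessed.
3. Retain other hits that meet their thresholds.
4. Revisit unannotated proteins in unfiltered search output. Gather hits with e-values of 1e-5 or less and scores of at least half the threshold, and annotate only if they name a single KO. This typically adds around a tenth more annotated genes and matters most for your barely described families.
5. Recompute modules, taking each protein's accepted hit with the smallest e-value.

Those relaxed cutoffs have only computational support, so compare completeness at each stage and inspect alignments behind any headline difference.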